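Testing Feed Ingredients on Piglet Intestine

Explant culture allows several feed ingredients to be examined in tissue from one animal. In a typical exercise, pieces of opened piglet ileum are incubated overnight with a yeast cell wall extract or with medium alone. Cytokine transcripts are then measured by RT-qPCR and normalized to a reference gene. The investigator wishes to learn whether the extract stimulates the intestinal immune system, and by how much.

Expression values from an explant reflect whichever cells reach the lysis tube. During long incubations, villi can separate from the ileal wall, and they may take the entire measurable response with them. The wall then gives a good RNA yield and a misleading negative result.

The detached material is therefore harvested as a sample in its own right:

1. Within each animal, pair treated and untreated pieces according to whether they include Peyer's patch tissue, as villi from such pieces may react more vigorously.
2. After culture, gather the medium and cold rinses of the explant and well with a wide-bore pipette.
3. Centrifuge, initially at about 500 × g for five minutes at 4 °C.
4. Lyse the sediment promptly, and process the explant separately.

Recombining the fractions weakens the signal. If villi contribute a share w of baseline target transcripts and they alone rise F-fold, the mixture changes by 1 + w(F − 1). With w = 0.1, a sixfold rise would read as 1.5-fold.

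The procedure derives from sparse observations in mice. For pig tissue, first inspect the sediment for villi and compare its RNA yield and integrity between treatments.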